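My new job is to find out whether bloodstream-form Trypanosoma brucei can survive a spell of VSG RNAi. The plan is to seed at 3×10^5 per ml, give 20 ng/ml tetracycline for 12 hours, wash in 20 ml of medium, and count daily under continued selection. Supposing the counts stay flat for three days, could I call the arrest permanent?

That conclusion assumes that removing the trigger ends the stimulus. When a trigger is supplied in surplus, enough may linger to keep working, and a continuing response then resembles lasting damage.

Although 20 ng/ml sounds modest, it's about ten times what this arrest needs. Flat counts might mean continuing RNAi, and I'd be writing off cells capable of recovery. That's unproven, but counts alone couldn't exclude it.

I'll use doxycycline at the smallest dose that arrests completely. Around 300 pg/ml permits recovery despite its potency, while tetracycline, at the 2 ng/ml required, is said to vary more between runs. That's one line's behaviour, so I'll titrate ours from 0.03 to 3 ng/ml, with a zero, and take the lowest dose that always matches full induction. After washing, I'll follow VSG mRNA alongside growth for at least three days, to see whether the knockdown actually lifts.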